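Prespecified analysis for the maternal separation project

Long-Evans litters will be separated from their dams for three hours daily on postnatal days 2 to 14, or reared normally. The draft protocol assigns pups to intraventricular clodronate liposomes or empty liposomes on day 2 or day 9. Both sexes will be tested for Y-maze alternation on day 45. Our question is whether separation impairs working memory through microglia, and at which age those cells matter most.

The draft cannot isolate separation, because every control also undergoes anesthesia, injection and exposure to liposomes, which can alter newborn microglia. Clodronate might therefore prevent an impairment that exists only when these are added to stress. We amend the protocol as follows.

1. **Groups.** Both rearing conditions will include uninjected, saline, empty-liposome and clodronate animals. This is the essential change. Saline against uninjected tests the procedure, and empty liposomes against saline tests the vehicle.

2. **Histology.** At each injection age, additional pups will be sampled about 24 hours after saline or empty liposomes. We will score the percentage of unbranched microglia, since mean branching can conceal a change. An increase or a decrease will count.

3. **Primary contrasts.** Within each sex, treatment and injection age, the separation effect is mean alternation in separated rats minus that in normally reared rats. Differences between these effects will be estimated as interaction contrasts with 95% confidence intervals, with litter as a random effect. Comparable deficits in all three controls, reduced by clodronate, will support microglial involvement in separation alone. Impairment with empty liposomes only will suggest dependence on the vehicle. Impairment in both injected controls but not uninjected rats will point to the procedure. Wide intervals will be called inconclusive.

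4. **Age.** We will use the same anesthetic on both days where feasible and check that the separation effect replicates across vehicle cohorts. Otherwise, a cohort or anesthetic difference could pass for a sensitive period.

5. **Depletion.** Serial counts will establish when microglia return, which may take only about a week. Normally reared rats will show whether clodronate itself harms alternation.

Evidence that the vehicle alters microglia is limited, and its contribution to behavior is untested. Should only the liposome groups be completed, we will restrict any claim to liposome-treated rats and state that the deficit may require a combined challenge.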